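One added oxygen atom makes a peptide 16 daltons heavier. An instrument monitoring only the original mass stops counting it, so an assay of enzyme resistance records cleavage even though the chain has never been cut.

Gene traps, which splice a gene's RNA to a fluorescent reporter, can mislead too. Splicing at an unexpected site removes the sequence that primers were designed to find, and trapped genes go unidentified. Both tests mistake an unexpected form for nothing at all.

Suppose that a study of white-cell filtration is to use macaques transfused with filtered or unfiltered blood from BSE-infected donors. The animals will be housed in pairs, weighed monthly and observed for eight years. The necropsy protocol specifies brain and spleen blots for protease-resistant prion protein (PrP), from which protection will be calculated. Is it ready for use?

These blots, like the fixed mass and the primers, cover only the expected form. In mice, blood exposure also produces spinal-only deposits, even without symptoms, and transmissible illness lacking detectable abnormal PrP, particularly after plasma. Macaque evidence is thin, but white-cell-depleted blood can cause spinal disease alone. The protocol could overstate protection, so amend it:

1. Record limb weakness in all animals, including age-matched uninfected controls.
2. Fix brain, spleen and three cord levels from each, retaining frozen portions, and perform PrP immunohistochemistry regardless of blots.
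3. Score lesions blind, since wider PrP testing cannot find every form.
4. Count deposits as infection, and unexplained signs or lesions as suspected disease, even if amplification assays are negative.
5. Report efficacy for blot-positive, all infected, and infected plus suspected animals.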